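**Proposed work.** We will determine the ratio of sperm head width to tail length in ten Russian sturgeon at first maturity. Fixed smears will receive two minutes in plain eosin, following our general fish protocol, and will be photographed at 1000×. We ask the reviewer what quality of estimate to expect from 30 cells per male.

**Reviewer's comment.** This ratio assumes that a general-purpose preparation treats two unlike structures equally faithfully. Ratios cancel a shared scale error, but when processing enlarges one part or hides some of the other, the error remains.

An overestimate is likely. Any head swelling that your fixation fails to prevent will raise the numerator, and any unseen tail tips will lower the denominator, making these young males seem stouter-headed than they are.

Both plain eosin and Diff-Quik swell Russian sturgeon sperm heads, by an unknown mechanism, and fixation is no guarantee against it. No tested exposure combines an unswollen head with a distinct tail. Please substitute Spermac, which shows both at approximately their electron microscopy dimensions. Specify 5 minutes of fixation, 15 minutes of drying at 37 °C, and 1 minute each in A, B and C, rinsing with tap water after each. Air-dry, and inspect a few slides for distortion before staining the remainder.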